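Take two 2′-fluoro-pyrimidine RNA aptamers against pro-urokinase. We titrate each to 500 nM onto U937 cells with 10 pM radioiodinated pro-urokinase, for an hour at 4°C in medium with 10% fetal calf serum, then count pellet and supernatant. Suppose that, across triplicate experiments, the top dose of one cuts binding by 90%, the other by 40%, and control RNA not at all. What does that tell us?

U937 cells bind pro-urokinase through the urokinase receptor, and at 4°C there is little internalisation, so the fraction of counts in the pellet reports surface binding. With only 10 pM tracer, the aptamer is in vast excess, and inhibition depends on how tightly it binds and how well it obstructs the receptor interaction.

We might ask whether the weaker aptamer is simply being destroyed by the serum. Assuming simple competition, 90% and 40% inhibition at 500 nM imply half-maximal doses of roughly 55 and 750 nM, so we would have to lose over nine-tenths of one RNA to explain the gap. The 2′-fluoro pyrimidines protect against the main serum ribonucleases, and an hour in the cold with 10% serum is far too mild for such a loss to be plausible.

Since control RNA does nothing, we conclude that both aptamers specifically inhibit pro-urokinase binding to the cells, and that the first is clearly the better blocker. It nearly abolishes binding at 500 nM, whereas the second has not reached half inhibition.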